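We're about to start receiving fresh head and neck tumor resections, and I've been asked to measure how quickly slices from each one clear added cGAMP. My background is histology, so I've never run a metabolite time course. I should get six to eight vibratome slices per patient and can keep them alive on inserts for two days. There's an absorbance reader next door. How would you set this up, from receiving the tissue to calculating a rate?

Measure cGAMP disappearance from the medium with a competitive 2'3'-cGAMP ELISA, which suits your reader. Transport tissue in cold medium, cut 300 µm slices promptly, and rest them on inserts for two hours.

Rinse and submerge each in 500 µL serum-free medium containing 1 µM cGAMP, rocking at 37°C. Use three slices alone, three with an ENPP1 inhibitor, and a tissue-free well. If the slices need serum, use 10% charcoal-stripped FBS, which can lack ordinary serum's cGAMP-degrading activity, after checking that cGAMP survives in your lot without tissue. Take 15 µL at 0, 0.5, 1, 2, 4 and 8 hours, heat at 95°C for five minutes, and freeze. Use the first specimen to settle timing and ELISA dilutions. Afterwards, weigh and fix the slices to score tumor content and necrosis.

Plot the natural log of concentration against time. The negative slope is the rate constant. Subtract the tissue-free value, multiply by volume and divide by weight to get clearance in µL/hour/mg.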